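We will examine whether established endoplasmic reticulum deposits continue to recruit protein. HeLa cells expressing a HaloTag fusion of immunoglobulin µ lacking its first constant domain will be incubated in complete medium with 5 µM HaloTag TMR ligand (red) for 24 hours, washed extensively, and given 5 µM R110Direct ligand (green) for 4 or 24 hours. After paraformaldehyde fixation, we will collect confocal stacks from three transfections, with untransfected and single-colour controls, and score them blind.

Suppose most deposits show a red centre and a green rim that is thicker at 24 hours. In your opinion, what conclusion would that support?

Let's follow one µ chain. It enters the endoplasmic reticulum, its tag folds, and during the first day it meets red ligand, probably within minutes. It then joins a deposit carrying that dye. Could it later turn green and pass for a newcomer? The bond is covalent and effectively irreversible, so exchange is not a realistic route. It would have to escape labelling altogether, along with enough neighbours to form a visible shell. After 24 hours with a permeant ligand at 5 µM, that is unlikely. We would also expect any inaccessible tags to lie in the centre, whereas our green is outside.

Now we wash, and follow a chain made just afterwards. It may catch some lingering red ligand and be counted as old, or remain empty until green arrives. Once we add 5 µM green, the dwindling red supply should soon be outcompeted. This slightly blurs our time boundary, but cannot create a green rim. Meanwhile, the cell is back in medium and continues making µ chains.

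Our new green chain next encounters an old deposit. Does it join, or merely float in the surrounding lumen until fixation traps it? Soluble protein could give a thin halo, especially at 4 hours, but we would expect that to resemble the rest of the reticulum in brightness. A distinct rim that thickens around most red cores, made of the same aggregation-prone protein, is much better explained by deposition. Paraformaldehyde then crosslinks the chains where they sit, with no means of sorting them by age.

We can therefore conclude that established deposits keep recruiting newly made µ chains, adding them mainly at the periphery, while older material remains in the core with little mixing over 24 hours. That supports growth by accretion, although it does not tell us whether some protein also leaves.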